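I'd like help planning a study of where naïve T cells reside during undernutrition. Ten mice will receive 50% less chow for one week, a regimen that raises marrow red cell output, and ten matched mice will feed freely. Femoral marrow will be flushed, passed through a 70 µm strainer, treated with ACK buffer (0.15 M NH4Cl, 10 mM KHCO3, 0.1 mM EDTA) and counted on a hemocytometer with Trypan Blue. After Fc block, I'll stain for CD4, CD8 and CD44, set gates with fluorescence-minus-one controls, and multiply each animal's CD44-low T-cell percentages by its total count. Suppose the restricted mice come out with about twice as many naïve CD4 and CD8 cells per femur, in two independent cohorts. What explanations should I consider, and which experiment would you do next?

The obvious reading is that naïve T cells accumulate in marrow, through increased entry, slower exit or better survival. Local proliferation is less likely.

Could the extra red cell production inflate the count? ACK removes most red cells, and surviving erythroblasts raise the total while lowering the T-cell percentage, so they cancel. Doubling the result would require roughly half the counted cells to be unlysed red cells excluded from your flow gate, which is implausible after ordinary lysis.

The increase therefore stands. Next, I would transfer equal numbers of congenically marked naïve cells into both groups and count them in marrow, blood, spleen and nodes within hours, for homing, and after several days, for retention or survival.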